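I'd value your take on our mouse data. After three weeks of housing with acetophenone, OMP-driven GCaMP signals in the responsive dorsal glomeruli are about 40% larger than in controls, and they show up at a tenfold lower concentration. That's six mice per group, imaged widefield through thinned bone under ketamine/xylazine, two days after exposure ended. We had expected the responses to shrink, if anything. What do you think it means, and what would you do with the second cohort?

My best bet is real plasticity, though terminal calcium can't tell you whether the neurons became more sensitive. Weaker presynaptic inhibition, more axons per glomerulus, or a rebound during the two odor-free days could each enlarge the signal. The tenfold shift may partly reflect larger responses clearing your detection limit sooner.

First, normalize each concentration series to its maximum, if it saturates, keeping mouse as the unit. A remaining leftward shift suggests greater sensitivity, while overlapping curves suggest more gain or more axons. Also compare resting fluorescence, bone thickness and breathing rate.

I'd image the second cohort, blind to group, before exposure, on the day it ends, and two and fourteen days later. Suppression followed by overshoot would indicate rebound and fit your original prediction. Use half-log concentration steps, monitor respiration, and include an odor that activates different glomeruli to test specificity.

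In a subset at day two, apply the GABA-B antagonist CGP35348 through a craniotomy. If controls catch up with exposed mice, reduced inhibition is likely. Keep those bulbs for glomerular size and tyrosine hydroxylase staining, since dopamine also inhibits these terminals.

If the gap persists, count M71 neurons and record electro-olfactograms to look for a change in the nose.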